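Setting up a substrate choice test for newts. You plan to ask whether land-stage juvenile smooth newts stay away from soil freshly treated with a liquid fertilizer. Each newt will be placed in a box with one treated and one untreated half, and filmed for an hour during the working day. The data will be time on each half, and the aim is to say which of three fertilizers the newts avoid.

Likely problem: This schedule could make an avoided fertilizer look neutral. On freshly sprayed sand, juvenile common toads spend about half of their first hour on pesticides that they clearly avoid over a day, even after 15 minutes of settling. Whether newts on soil do likewise isn't established, so your hour needs checking before you trust it.

Possible causes: The toads may be slow to settle and explore both halves, or a daytime hour may miss what they do at night. Neither explanation is confirmed. A full day allows for both.

What to do:

1. Run boxes with both halves untreated to check for a favoured side. Leave a boundary strip unscored. For toads, a 2.5 cm strip in a 20 cm arena is workable.
2. Film each newt for about 24 hours, with infrared during darkness. This is the change that matters most.
3. If scoring is a burden, take one position every 15 or 60 minutes throughout. In toads this keeps the group mean within about a percentage point of continuous tracking, although marginal effects can lose significance.
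4. Work out 100 × treated time / (treated time + clean time) for every newt.
5. Test these percentages against 50% with a Wilcoxon signed-rank test, controlling the false discovery rate over the three fertilizers. If a group leans towards clean soil without reaching significance, follow it up, trying more animals first.

If you need shorter sessions: Record a 24-hour pilot with a product you expect newts to avoid. Set each animal's value for the proposed window beside its full-day value. Similar avoidance in both supports the window for that product and setup. Don't assume that a few hours, or an hour at night, will be enough.

If a short run shows nothing: Write only that no avoidance was detected in that window, however narrow the confidence interval. Repeat it over a full day before classifying the fertilizer.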